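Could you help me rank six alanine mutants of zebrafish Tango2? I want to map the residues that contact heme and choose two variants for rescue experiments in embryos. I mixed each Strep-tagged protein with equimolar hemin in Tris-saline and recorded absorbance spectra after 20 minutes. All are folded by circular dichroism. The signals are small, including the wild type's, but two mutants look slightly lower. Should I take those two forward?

Hold off, because you may be ranking noise. With ferric hemin, a TANGO2-family protein can need over four hours to develop its Soret peak, whereas dithiothreitol (DTT) can make that peak earlier and larger. Establish a clear wild-type signal first.

Mix 10 µM wild type with 10 µM fresh hemin, with and without 5 mM fresh DTT. Keep the tubes dark at 20 °C, and scan 300–600 nm immediately, at 30 minutes, and hourly for six hours. Blank everything against buffer, then subtract equally aged protein-only and hemin-only controls for each condition, since DTT alters heme itself. Find where the peak near 412 nm levels off.

Under the better condition, check each mutant's time course too, so that slow binding is not mistaken for weak binding. Then titrate 0–30 µM hemin in separate tubes, read at the plateau, and rank by apparent Kd from a quadratic binding fit.

The timing evidence rests mainly on one bacterial homolog, so trust your own curves. Confirm the differences independently before injecting embryos.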